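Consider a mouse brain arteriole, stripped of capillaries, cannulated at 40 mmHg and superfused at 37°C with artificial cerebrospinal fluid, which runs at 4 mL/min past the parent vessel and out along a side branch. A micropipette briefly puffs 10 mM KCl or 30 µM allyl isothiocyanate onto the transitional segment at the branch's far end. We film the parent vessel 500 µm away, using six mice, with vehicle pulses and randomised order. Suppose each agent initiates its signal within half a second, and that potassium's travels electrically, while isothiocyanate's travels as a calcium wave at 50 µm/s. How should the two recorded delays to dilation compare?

Let's start with travel times. A calcium wave covering 500 µm at 50 µm/s needs 10 seconds, while an electrical signal, moving at roughly millimetres per second, needs a fraction of a second. Both then wait for smooth muscle to relax.

Could the puffed agent reach the parent vessel through the bath and mimic conduction? It would have to travel against the superfusate, which passes the parent first. Even in still fluid, diffusion over that distance takes roughly a minute or two, with heavy dilution, so we can dismiss this for a brief puff.

What else does the puff do? It pushes on the vessel and delivers any solvent used for the isothiocyanate, but our vehicle pulses test both. The added KCl barely changes osmolarity, and 10 mM is well below the concentrations that constrict. Isothiocyanate also modifies cysteines and can desensitise its response, but brief exposure with continuous washout limits that, and randomised order keeps carryover from consistently favouring either agent.

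So we expect potassium to start dilating the parent within roughly one to two seconds, and isothiocyanate at roughly 11 to 12 seconds. The isothiocyanate delay should be about 10 seconds longer, reflecting its slower conduction.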